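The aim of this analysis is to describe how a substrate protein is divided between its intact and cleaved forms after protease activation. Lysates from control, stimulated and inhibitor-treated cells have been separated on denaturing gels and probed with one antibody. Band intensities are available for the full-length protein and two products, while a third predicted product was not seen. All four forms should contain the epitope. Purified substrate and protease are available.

The usual calculation divides each band by the total signal in its lane, which assumes that every form gives equal signal per molecule. Forms sharing a complete epitope can nevertheless be detected very unequally, and neither linear imaging nor a loading control repairs this. The evidence is qualitative and limited to one protein, and the correction below is a proposed extension that we will verify. Step 2 matters most.

1. Generate reference fragments by digesting purified substrate with tenfold steps of protease, choosing doses at which each intermediate accumulates.

2. Analyze each digest by both Coomassie staining and blotting, ideally adding antibodies to cover both ends and the middle. An epitope-containing band that stains clearly but blots faintly marks a blind spot.

3. Assign bands by mass spectrometry, comparing peptide coverage with the intact protein, because migration can misrepresent size. Confirm sites by deleting about six surrounding residues.

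4. Using dilutions within both linear ranges, calculate n = C/M, where C is stain intensity and M is sequence-calculated mass. The response factor is r = W/n, where W is blot intensity at the same load. Factors are approximate because dye binding depends on composition.

5. Add reference digest to already denatured lysate and blot under study conditions, to confirm the factors and find each fragment's detection limit.

6. Convert each experimental intensity I to a percentage of the tracked forms, 100 × (I/r)/Σ(I/r). Verify that this recovers the stain-based composition of a separate digest. If the factors agree within error, use uncorrected fractions. For barely detectable fragments, change antibody or use targeted mass spectrometry of gel slices.

The unseen product will remain inconclusive unless step 5 shows that a meaningful amount would be visible. Any digests in lysate will be titrated separately, as they can need roughly tenfold more enzyme. Cleavage of purified substrate will not be taken as proof of cleavage in cells.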